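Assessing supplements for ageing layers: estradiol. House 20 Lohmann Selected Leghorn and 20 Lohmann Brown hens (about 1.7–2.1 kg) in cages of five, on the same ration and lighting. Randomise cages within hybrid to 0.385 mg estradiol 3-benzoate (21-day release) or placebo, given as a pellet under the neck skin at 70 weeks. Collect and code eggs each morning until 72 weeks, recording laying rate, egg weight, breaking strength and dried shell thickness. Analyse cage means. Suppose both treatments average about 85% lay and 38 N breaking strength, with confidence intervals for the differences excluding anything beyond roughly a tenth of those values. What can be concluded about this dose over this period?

The obvious reading is that this dose made no large difference to laying rate or breaking strength between 70 and 72 weeks. The intervals support that directly, since they exclude gains or losses beyond roughly 8 to 9 percentage points of lay and about 4 N.

Catching a hen and implanting a pellet could itself delay an egg or produce a few poor shells, which matters more in a short trial. However, the placebo hens had the same handling, wound and implant, so that disturbance falls on both sides of the comparison. To conceal a benefit, it would have to affect the estradiol group more, or suppress production so heavily that neither group could respond. A small skin wound should unsettle a hen for a few days at most, and 85% lay with 38 N shells is ordinary performance at this age. There is no sign of such suppression.

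The straightforward conclusion holds. Averaged over these two hybrids, a 0.385 mg estradiol benzoate pellet neither improved nor impaired laying rate or shell strength by more than about a tenth during the first two weeks of release. Cages were both randomised and analysed, so the intervals rest on the correct unit. Smaller effects remain possible, and egg weight and shell thickness should be reported with their own intervals. For a substantial short-term gain in lay or shell strength, this dose is ineffective.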